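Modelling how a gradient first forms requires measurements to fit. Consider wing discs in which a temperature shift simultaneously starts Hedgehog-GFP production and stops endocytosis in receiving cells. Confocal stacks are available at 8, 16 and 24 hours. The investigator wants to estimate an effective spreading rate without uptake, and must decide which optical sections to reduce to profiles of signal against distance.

Build the profiles from the entire depth, taking particular care to retain apical sections. Count puncta, bin their three-dimensional distances from the source, and divide by each disc's total. Selecting basal sections seems natural because constitutively expressed Hedgehog accumulates there during a block. That tissue, however, carries protein from earlier expression. Newly induced Hedgehog forms apically biased puncta without basal accumulation, so a basal fit would omit much of the population being modelled. Confirm this qualitative bias in XZ views, and remember that location alone does not establish a transport route.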